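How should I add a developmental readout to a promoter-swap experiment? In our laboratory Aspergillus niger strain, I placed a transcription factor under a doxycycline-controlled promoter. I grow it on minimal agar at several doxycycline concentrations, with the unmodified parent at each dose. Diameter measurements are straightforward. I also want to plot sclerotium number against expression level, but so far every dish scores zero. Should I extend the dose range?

Change the plates first. Your parent makes essentially no sclerotia on ordinary agar, so reduced expression has nothing to reduce. Repeat the series on malt extract agar with 1% (v/v) Triton X-100, which induces them. The detergent does not work in minimal or complete medium. Spread 25–100 conidia per plate, grow at 30°C and count sclerotia per separated colony on day 6, rechecking on day 14. Confirm that your promoter still responds on this medium. Trust a zero only where the dose-matched parent forms sclerotia and your strain grows adequately.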